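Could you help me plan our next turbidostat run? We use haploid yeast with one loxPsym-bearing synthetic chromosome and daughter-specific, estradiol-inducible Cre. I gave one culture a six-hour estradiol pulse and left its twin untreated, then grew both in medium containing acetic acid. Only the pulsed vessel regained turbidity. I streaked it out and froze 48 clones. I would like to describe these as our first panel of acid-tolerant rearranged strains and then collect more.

Recombination kills or slows many cells, so an induced vessel favors those that escape it, including mothers and Cre mutants. Your untreated vessel shows only that growth needed the pulse. Most of your clones could be unrearranged, although that expectation rests on sparse evidence from plates. Call them candidates for now.

1. Install start-codon-free URA3 and LEU2 convergently between oppositely oriented wild-type loxP sites, behind one promoter and start codon. Cre inversion makes cells heritably Leu+, and these sites do not recombine with loxPsym.
2. Choose the pulse length by following switching and viability.
3. Run the turbidostat without leucine, with just enough acid to stop the parent. This simultaneous selection is the most important change.
4. Genotype random clones from each run separately, since switching records only Cre activity. Amplify across loxPsym sites and sequence some negatives. Report p + (1 − p)q with counts and uncertainty, where p is the share positive by PCR and q is the share of sequenced negatives carrying rearrangements. Clones sharing a vessel may be siblings.
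5. Backcross, and rebuild promising changes in the parent, before crediting them with tolerance.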